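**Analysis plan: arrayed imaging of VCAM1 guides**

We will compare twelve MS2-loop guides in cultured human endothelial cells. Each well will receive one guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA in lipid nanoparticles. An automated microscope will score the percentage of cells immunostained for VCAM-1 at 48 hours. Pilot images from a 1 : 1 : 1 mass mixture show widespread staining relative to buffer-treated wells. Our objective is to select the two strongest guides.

**Pilot data.** These images will not count as evidence of guide activity. MPH in excess can induce expression independently of targeting, making inactive guides look effective, and buffer wells cannot detect this.

**Calibration.** Before ranking, we will prepare separate particles for each RNA. Our reference mass ratio will be 0.8 : 0.00625 : 1 for dCas9-VP64 : MPH : guide. Per 100,000 cells, dCas9-VP64 will stay at 80 ng and guide at 100 ng, while MPH takes values of 0, 0.1, 0.3, 0.6, 2, 6, 20 and 100 ng. This range is wide because the reference ratio is unconfirmed for these cells and this promoter. Each level will include our best-supported guide and a scrambled MS2-loop guide.

**Decision rule.** With one staining threshold throughout, specific activation will equal targeting percent positive minus scrambled percent positive. Among levels where scrambled staining remains close to untreated, we will use the lowest that approaches the greatest specific activation.

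**Ranking.** We will co-encapsulate at that ratio and titrate total dose. Any renewed background will prompt an MPH reduction and an MPH-only test. Guides will then be ranked by their margin over matched scrambled wells.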